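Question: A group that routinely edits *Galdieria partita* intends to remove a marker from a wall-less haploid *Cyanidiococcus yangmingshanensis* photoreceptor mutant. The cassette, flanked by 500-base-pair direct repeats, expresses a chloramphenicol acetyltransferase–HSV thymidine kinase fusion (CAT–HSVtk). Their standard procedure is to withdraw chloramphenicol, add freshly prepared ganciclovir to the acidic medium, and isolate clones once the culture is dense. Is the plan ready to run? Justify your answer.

Model answer: A protocol is being moved between related organisms, and growth is being accepted as the sign that its selection has worked. Kinship does not ensure the same response to a drug, even with the same sensitising gene. Wherever the killing is weak, density reflects the multiplication of ordinary cells, among which the occasional recombinant is lost.

Here the move is from *Galdieria*, in which ganciclovir is effective, to *Cyanidiococcus*, in which CAT–HSVtk cells are only slightly inhibited. This is an empirical fact with no established cause. The culture would become dense, but its clones would be largely marker-bearing, and the group might wrongly decide that this alga recombines poorly.

The plan is therefore not ready. For this strain they should substitute 5-fluoro-2′-deoxyuridine at 10 µg/mL, still omitting chloramphenicol. Four cultures are needed at minimum: mutant and wild type, each treated and untreated. As the strain is new to them, a twofold dose series around that concentration is also sensible.

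They should look for a collapse before any recovery. Most treated mutant cells should be dead on day 7, with wild type spared, and continued incubation should bring marker-free outgrowth at approximately day 21. Since a mutated kinase could also allow survival, they should accept only clones that show excision with both flanking and cassette-specific primers and are once again sensitive to chloramphenicol.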